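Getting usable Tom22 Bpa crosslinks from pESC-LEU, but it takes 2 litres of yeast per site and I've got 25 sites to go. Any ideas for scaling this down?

I'd fix the vector first, then aim for 50 to 100 mL per site. pESC-LEU carries a leucine tRNA gene, starting 463 nucleotides upstream of the LEU2 start codon, that can sharply reduce Bpa incorporation. Check that HpaI and SfoI cut only within that gene in your construct, then cut, religate and sequence, or delete it by inverse PCR, sparing the LEU2 promoter. The gain is hard to predict, so compare one site on both backbones before making the other 25.

Save more by irradiating intact cells and enriching Tom22 from a denatured whole-cell extract. If you currently isolate mitochondria, that probably demands much of the volume. Two litres is plausible for mass spectrometry, but a western should need far less.

Grow in selective medium with 1 mM Bpa, harvest 50 to 100 OD units, and resuspend in a few mL of cold water. Irradiate half as a thin layer on ice, lid off, a few centimetres from a 365 nm lamp for 15 to 30 minutes. Lyse with alkali and TCA, dissolve in 1% SDS, then dilute tenfold into Triton buffer for the pulldown. With a His tag, use nickel beads in 8 M urea with detergent instead. Elute in about 30 µL and load most of it.

If the signal is still short, I'd check these in order:

- Untagged Tom22 may be competing for places in the TOM complex. If the chromosomal copy is present, repress or remove it so that more of the complexes contain Bpa. Stronger overexpression mostly adds unassembled protein.
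- The UV dose may be low. Compare 10, 30 and 60 minutes, and use the shortest time that gives a near-maximal adduct.
- Induction or suppression may be poor. Pregrow in raffinose, add Bpa with the 2% galactose, and keep selecting for both plasmids. If full-length protein is scarce beside a wild-type construct, try 2 mM Bpa and a longer induction.

Before committing, take one strong and one weak site and process the equivalents of 25, 100 and 250 mL alongside your usual prep. Choose the smallest volume that still shows the weak adduct, then run the rest in batches of six to eight with the strong site as a control.

If you need isolated mitochondria, for example to trap an import intermediate, a crude pellet from 200 to 250 mL is the fallback. Save the big preps for identifying unknown partners.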